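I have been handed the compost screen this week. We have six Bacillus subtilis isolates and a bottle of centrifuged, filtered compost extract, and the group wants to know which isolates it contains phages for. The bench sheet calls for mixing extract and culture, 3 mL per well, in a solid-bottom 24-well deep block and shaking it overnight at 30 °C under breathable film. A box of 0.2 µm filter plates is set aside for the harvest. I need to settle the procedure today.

The breathable film makes me pause. When hosts grow in membrane-bottom wells resting on a sample, a vented cover lets those small wells lose liquid, whether by evaporation, drainage or both, and the reservoir does not reliably refill them. Broth titres fall, and soft agar may yield nothing. In that arrangement I would close every well with adhesive PCR film.

My block has a solid bottom, though. Nothing can drain, and the phages are pipetted in at the start. This is an ordinary shaken culture, and a night's evaporation at 30 °C is a small fraction of 3 mL. The filter plate will hold liquid only for a brief spin. Breathable film suits an aerobic host here, so I will follow the sheet.

1. I will grow each isolate to early exponential phase.
2. In each well I will combine 1.5 mL of extract with 1.5 mL of double-strength broth, add CaCl2 to 1 mM, and inoculate with 30 µL of culture.
3. Each isolate also gets a well with sterile buffer in place of extract, to reveal anything inhibitory that it releases by itself. One further well gets a known phage and its host.
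4. I will apply the breathable film and shake overnight at 30 °C, at a speed that keeps the film dry.
5. In the morning I will pellet the cells, load supernatants into a filter plate with its underdrain on, and spin into a collection plate at 2,000 × g for 10 minutes.
6. I will spot tenfold dilutions on a lawn of the matching isolate and look for separate plaques, since clearing by undiluted filtrate alone could have other causes.

If the controls behave, I will pick plaques for purification and record the remaining isolates as having no phage detected in this extract.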